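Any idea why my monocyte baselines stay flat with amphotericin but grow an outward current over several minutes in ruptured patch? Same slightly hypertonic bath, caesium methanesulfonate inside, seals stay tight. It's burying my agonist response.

My best bets are swelling-activated chloride current and TRPM7. Run ramps from −100 to +100 mV to separate the candidates:

- Chloride current reverses towards the chloride equilibrium potential. Dialysis activates it in neutrophils even in slightly hypertonic baths, and monocytes may behave similarly. Test with 100 µM NPPB, since replacing bath chloride, even with gluconate, only reduces it. Keep internal ionic strength near 150 mM and osmolarity 10–20 mOsm below the bath.
- TRPM7 passes caesium outward and grows as magnesium and MgATP wash out. Amphotericin patches retain both. It reverses near 0 mV and rises steeply beyond +50 mV. Use 4 mM MgATP with 1–2 mM free magnesium.
- Proton current activates slowly on depolarisation and is inhibited by 100 µM zinc. Buffer the internal well at pH 7.3 and limit positive steps.

Try NPPB first, then magnesium, then 10–30 µM NS8593 to block TRPM7, checking that your agonist response survives each. If it doesn't, stay with amphotericin.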